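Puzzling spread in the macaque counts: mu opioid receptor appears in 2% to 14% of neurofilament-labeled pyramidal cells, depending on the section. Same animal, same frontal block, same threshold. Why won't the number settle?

My best bet is small counts combined with a weak signal sitting near your threshold. I would check these in order:

1. Look at the raw numbers. With 50 cells per section and a true rate of 8%, anything from one to seven positives is ordinary, and that is your whole range. If a chi-square or exact test shows no excess variation, pool the sections. About 700 cells gives a 95% interval of roughly two percentage points either way.

2. Plot the percentage against background intensity and staining run. A fixed threshold gives different answers when staining shifts. If they track together, stain the sections in one batch and set the cutoff relative to local background. Exclude lipofuscin, which also glows in an unused channel.

3. Split the counts by layer and position in the block. Different proportions of layers 3 and 5, or crossing an areal border, can produce real differences. A smooth trend through the block favors anatomy, in which case report the regions separately.

4. Check a z-stack. If receptor labeling fades toward the middle of the section, count at a consistent depth that both antibodies reach.

5. Check cell identity, even if the number settles. Neurofilament also labels some large multipolar cells, probably interneurons, which could supply your few positives. Before calling them pyramidal, require a pyramidal soma with a dominant apical dendrite, and receptor overlap with an independent principal-cell marker such as neurogranin in a neighboring section.

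If the spread remains unexplained, restain neighbors of the highest and lowest sections together and count them blind. Convergence points to technique or chance, while a persistent gap suggests anatomy or uneven fixation.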